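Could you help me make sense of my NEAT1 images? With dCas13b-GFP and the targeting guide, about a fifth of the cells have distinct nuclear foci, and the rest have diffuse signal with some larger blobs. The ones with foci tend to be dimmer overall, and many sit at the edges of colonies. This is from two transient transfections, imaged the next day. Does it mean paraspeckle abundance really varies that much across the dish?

Probably not. The pattern mostly suggests variation in dCas13b-GFP expression. In dim cells, bound protein stands out against a low background, while in bright cells the excess hides the foci and collects in nucleoli or aggregates, which would explain your blobs. Colony edges often transfect differently and have flatter cells that are easier to image. Paraspeckles do vary with cell cycle and stress, but these images can't yet measure that.

The deciding experiment is NEAT1 smFISH on transfected and untransfected cells, using probes specific to the long NEAT1_2 isoform that builds paraspeckles. NONO or SFPQ staining is a quicker substitute.

- If bright, diffuse cells still have normal FISH foci, background is hiding their paraspeckles.
- If the blobs lack NEAT1 and also appear with a non-targeting guide, they are artefacts. Fibrillarin staining will show whether they are nucleoli.
- If the blobs contain NEAT1 and appear only with the targeting guide, the probe may be clustering paraspeckles, so exclude those cells.
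- If untransfected cells also have more FISH foci at colony edges, there is a real position effect worth following up.

You can check your existing images today by plotting foci count against mean nuclear GFP, then comparing edge and interior cells of similar brightness. If the edge effect disappears, expression explains it.

For the next transfection, try a fifth and a tenth of the dCas13b-GFP plasmid, keeping the guide constant and making up total DNA with empty vector. Seed single cells evenly, aim for 50 to 70% confluence, and image at both 24 and 48 hours. Take z-stacks at about 0.3 to 0.5 µm spacing so you don't miss foci, and set an acceptable brightness range before counting.

If it remains patchy, make a stable line with a weak or inducible promoter and sort for low GFP. Your dim cells are probably showing the labelling you want, so use their intensity as the benchmark, and rely on smFISH for abundance.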